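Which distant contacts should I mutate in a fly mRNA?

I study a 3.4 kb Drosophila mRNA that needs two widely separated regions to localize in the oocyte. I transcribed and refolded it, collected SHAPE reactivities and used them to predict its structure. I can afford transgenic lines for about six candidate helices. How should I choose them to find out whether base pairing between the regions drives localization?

Best answer: People usually pick unreactive helices from the SHAPE-directed model, but that model describes the dominant refolded conformation. A contact needing oocyte proteins may be open there, and sampling or small parameter changes may not recover it.

Fold the full sequence again without SHAPE, allowing any pairing distance in both runs. Divide your lines among shared, SHAPE-only and thermodynamics-only helices, ranking by pairing probability within each class. Keep thermodynamics-only candidates even if their strands are reactive or paired locally. Evidence for this strategy is thin, so check each pick by compensatory mutation.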